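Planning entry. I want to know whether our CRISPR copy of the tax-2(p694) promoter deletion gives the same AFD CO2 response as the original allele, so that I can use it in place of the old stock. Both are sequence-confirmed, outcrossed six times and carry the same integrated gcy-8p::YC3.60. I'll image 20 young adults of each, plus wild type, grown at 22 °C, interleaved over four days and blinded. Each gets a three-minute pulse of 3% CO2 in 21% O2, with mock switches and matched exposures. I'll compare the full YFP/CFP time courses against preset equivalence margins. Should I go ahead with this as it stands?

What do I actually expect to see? I expect the lines to match, since they carry the same confirmed deletion in well-outcrossed backgrounds. I cannot assume that either will be silent, because a regulatory allele may leave some function in the cell. It takes an experiment to know more, and the little evidence available indicates that p694 has normal gcy-8 sensor brightness and an exaggerated late CO2 rise, whereas a null is dim and lacks that rise. The reason for the differing responses is unsettled.

Could this undermine my plan? It would if I were inferring a requirement for TAX-2, which calls for a true null and separate scoring of each phase. My claim is only that one stock can replace another, and that holds or fails however much function they retain. Matched exposures suit these strains, interleaved wild types show that the stimulus works, and full time courses cover every phase.

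I'll go ahead as it stands and adopt the CRISPR line for this assay if it falls within my margins.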